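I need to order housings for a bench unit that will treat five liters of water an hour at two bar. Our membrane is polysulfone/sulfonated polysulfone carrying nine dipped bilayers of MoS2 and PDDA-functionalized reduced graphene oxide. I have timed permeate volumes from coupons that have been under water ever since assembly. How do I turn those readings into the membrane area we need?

Those readings could lead you to undersize the unit. Without a brief drying step, the coating can come away underwater, and securing it costs roughly 20% of the flow. Make new coupons, warm them for ten minutes at 60 °C after rinsing, and then immerse them. Do not let the support dry out fully, or it will lose its permeability. Evidence for the fix is limited, so check for bare spots and stable neutral-solute rejection after soaking. Calculate their permeability as volume/(area × time × pressure). Your minimum area is then target flow/(permeability × operating pressure).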